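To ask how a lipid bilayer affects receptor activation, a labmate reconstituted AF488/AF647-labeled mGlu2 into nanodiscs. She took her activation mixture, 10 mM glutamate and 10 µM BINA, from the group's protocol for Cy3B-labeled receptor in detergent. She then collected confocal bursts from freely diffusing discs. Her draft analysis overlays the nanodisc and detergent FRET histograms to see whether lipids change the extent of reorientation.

The most important revision is a new measurement with less BINA. The borrowed protocol was built for a green laser, whereas AF488 needs 488 nm light, under which BINA produces extra fluorescent background. Dim bursts can disappear beyond recovery, and uncorrected donor background lowers apparent FRET in the rest. Either could masquerade as a lipid effect.

She should start at 1 µM BINA with 10 mM glutamate, holding the solvent fraction constant. In detergent, this is reported to reorient mGlu2 completely while letting bursts stand out. That evidence comes from one setup and does not establish saturation in nanodiscs, so she should compare both doses using a green-excited reorientation sensor in her discs. A closure sensor would tell her little, since glutamate alone closes most domains.

She should also check that receptor-free blanks, with and without BINA, stay well under her detection threshold, then subtract rate × burst duration for each channel and condition. Finally, she should replace the overlay with a comparison of state populations, because different dye pairs give different efficiencies.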